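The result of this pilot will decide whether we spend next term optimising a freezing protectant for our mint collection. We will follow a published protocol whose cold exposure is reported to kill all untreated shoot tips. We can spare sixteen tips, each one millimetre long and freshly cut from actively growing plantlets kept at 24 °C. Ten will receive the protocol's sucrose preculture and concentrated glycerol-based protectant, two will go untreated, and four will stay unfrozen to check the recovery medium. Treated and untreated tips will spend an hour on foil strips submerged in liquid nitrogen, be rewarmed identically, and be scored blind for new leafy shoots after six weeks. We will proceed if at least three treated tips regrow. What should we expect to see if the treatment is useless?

You will be counting tips that make new leafy shoots, which requires an organised group of meristem cells to survive and divide. A dead tip can stay green for a while, and a badly damaged one can form callus, but neither would pass your blind scoring at six weeks. A useless treatment could therefore reach three successes only if tips can survive this freezing without help.

That deserves a look, because two untreated tips say little by themselves. Even if true survival were 30 percent, both would die about half the time. Could rapid cooling on foil rescue them? Foil in liquid nitrogen cools a tip of this size at roughly hundreds of degrees per second, whereas turning dilute cell contents into glass takes rates orders of magnitude higher. Your tips are actively growing at 24 °C, so they are full of water and have had no cold hardening or drying. They will cool too quickly for water to leave the cells and too slowly to avoid crystallisation, producing lethal internal ice. The expectation of zero survival thus has firm physical support beyond your two controls.

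Nor is a tip likely to escape the cold. Heat crosses a millimetre of wet tissue in seconds, and yours will be submerged for an hour. In the other direction, poor medium or damaging dissection could make a good protectant look useless, but your four unfrozen tips would reveal a general failure of that kind. Chance is also tolerable for a pilot, since a treatment giving 50 percent recovery would meet your threshold about 95 times in 100.

If the treatment is useless, you should see no shoots from the ten treated tips, none from the two untreated tips, and growth from most or all of the four unfrozen ones. I am very confident of the outcome for the frozen tips, so three treated tips regrowing would be good evidence of real protection. Go ahead as planned.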